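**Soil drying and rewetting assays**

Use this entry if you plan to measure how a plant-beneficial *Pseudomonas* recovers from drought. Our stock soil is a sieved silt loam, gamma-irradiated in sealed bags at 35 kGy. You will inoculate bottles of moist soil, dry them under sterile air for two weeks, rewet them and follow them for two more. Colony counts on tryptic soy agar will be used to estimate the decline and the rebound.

The usual practice is to count every colony as *Pseudomonas*, but heavily irradiated soil is not always sterile. Colonies of other organisms could hide a decline or be mistaken for recovery.

1. Put uninoculated bottles through the whole moisture cycle. A sample taken straight from the bag cannot show what will grow during the assay.
2. Plate them on tryptic soy agar at setup, after drying, after rewetting and on the last day. Each phase needs its own background reading.
3. Keep the plates for seven days or more, so that slow colonies have time to appear.
4. If there is growth, try autoclaving fresh portions within a few days before inoculation. Give every loosely capped 500 mL bottle, holding 40 g dry equivalent, one 20-minute run at 123°C and 17 psig. Using the final bottle avoids another transfer.
5. Repeat the controls, since autoclaved soil needs the same evidence. If growth persists, use a selective agar on which control soil yields nothing.
6. Once the controls are blank on your counting medium, attribute the counts to *Pseudomonas* and report them with the detection limit.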